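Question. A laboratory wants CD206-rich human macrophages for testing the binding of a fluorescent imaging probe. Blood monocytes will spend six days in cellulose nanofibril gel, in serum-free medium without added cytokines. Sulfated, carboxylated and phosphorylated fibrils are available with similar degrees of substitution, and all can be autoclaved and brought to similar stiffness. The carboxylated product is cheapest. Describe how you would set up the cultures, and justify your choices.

Model answer. The candidates match in their general physical properties but differ in the chemistry that they present to cells. Such matching invites a choice on price, yet it does not make materials biologically interchangeable. Cells may respond strongly to one surface and hardly at all to its near relative.

All three gels are negatively charged, but the expected CD206-positive fractions are about 25% with sulfate, 40% with carboxylate and 80% with phosphate. This order has to be learned, since its mechanism is unresolved. The cheapest gel would halve the share of cells bearing the target, and could make a good probe look poor.

The anionic group should therefore be phosphate. Autoclave 0.5% phosphorylated gel at 121°C for 15 minutes. To keep it close to that concentration, blend one volume of 10× PBS into 19 volumes of gel, followed by one volume of concentrated cells per 20 volumes. Dispense 40–50 µL per well and overlay medium to 200 µL. Because the evidence covers few donors and one phosphorylated material, confirm CD206 by antibody staining before judging the probe.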